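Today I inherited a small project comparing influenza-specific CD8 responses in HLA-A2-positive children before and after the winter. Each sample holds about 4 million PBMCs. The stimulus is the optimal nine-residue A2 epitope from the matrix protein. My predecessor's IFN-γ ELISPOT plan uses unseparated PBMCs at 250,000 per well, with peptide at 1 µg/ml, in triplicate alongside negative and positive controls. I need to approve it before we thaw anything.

These spots arise when CD8 cells recognize peptide on HLA class I and release IFN-γ. Overlapping 18-mers can stimulate both subsets and need about 3 µg/ml for good CD8 responses. With those and so little blood, I would plate bead-selected CD8 cells at that dose and the unbound cells at a tenth of it.

My peptide is an optimal 9-mer, though. It loads directly, works at low concentrations, and reports essentially CD8 cells alone. Nine wells take only 2.25 million PBMCs, so I will approve the plan unchanged.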